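A method aimed at a whole population usually misses some members, and overlooking them makes that population seem less important than it is.

Soon after a mouse's heart attack, a fluorescent reporter misses most activated fibroblasts, probably because it lags behind the protein it reports. Those cells are sorted as negative, which shrinks the difference between fractions.

In developing mouse cortex, small tracer injections meant to label neurons projecting to lower brain regions miss the earliest-born group. Assigning every unlabelled neuron to the other class can reverse the apparent birth order. Both errors come from assuming full coverage.

**Exercise**

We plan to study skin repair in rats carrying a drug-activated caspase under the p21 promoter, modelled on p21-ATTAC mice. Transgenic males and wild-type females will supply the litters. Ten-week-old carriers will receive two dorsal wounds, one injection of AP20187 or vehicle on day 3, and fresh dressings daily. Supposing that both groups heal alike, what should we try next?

**Solution**

The design equates treating cells with removing them. Survivors, like the dark fibroblasts and untraced neurons, would go uncounted. They would also keep repairing skin, so we might wrongly dismiss their role, and relabelling them would not help.

Two details invite escape. Every carrier has one transgene copy, and the cells work undisturbed for three days. In p21-ATTAC mice, a single 2 mg/kg dose can delay closure in homozygotes yet fail in heterozygotes, probably for lack of caspase. Mouse wound edges also make p21 from stored mRNA in about 90 minutes, and the cells matter most early. Findings differ between laboratories, and in rats these are only suspicions.

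To test them, intercross carriers and identify the expected quarter of homozygotes by genomic qPCR. Give both genotypes drug or vehicle shortly before wounding, and include drug-treated wild types. Count cells containing p21 protein at 24 hours, separately in dermis and epidermis, and compare closure over days 1–3.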